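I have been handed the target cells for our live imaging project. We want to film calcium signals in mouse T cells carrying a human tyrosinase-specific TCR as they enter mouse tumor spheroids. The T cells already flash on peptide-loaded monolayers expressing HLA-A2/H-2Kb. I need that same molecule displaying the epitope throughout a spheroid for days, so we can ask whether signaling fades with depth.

My instinct is a single-chain trimer with mouse β2m and either Y84A or a disulfide trap. With this chimera, though, both can fail to trigger a working TCR, and I might misread dark movies as suppression inside the spheroid. I will instead link the epitope through human β2m to a heavy chain that keeps Y84 and carries H74L. That combination has the best support, though little of it, and I cannot say which feature counts. Before growing spheroids, I will image it in monolayers beside pulsed and irrelevant-epitope controls.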